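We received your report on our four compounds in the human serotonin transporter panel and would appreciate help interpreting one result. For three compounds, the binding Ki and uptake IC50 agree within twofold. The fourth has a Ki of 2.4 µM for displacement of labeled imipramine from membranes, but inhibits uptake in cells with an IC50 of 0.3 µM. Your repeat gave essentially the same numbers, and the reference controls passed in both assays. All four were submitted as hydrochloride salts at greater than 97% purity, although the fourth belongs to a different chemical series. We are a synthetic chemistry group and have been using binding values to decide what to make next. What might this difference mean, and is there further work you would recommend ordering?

The eightfold difference is probably real, and our leading explanation is that the fourth compound binds a site or transporter conformation that imipramine displacement reports poorly. In particular, it may be a transported substrate, since these often look much stronger in uptake than in binding. An atypical or allosteric blocker is the next possibility, such as one preferring the inward-facing state that builds up during transport, followed by an indirect effect on the cells.

We would order the following, in sequence:

1. Request a serotonin release assay in preloaded cells, with and without a standard blocker. Release prevented by the blocker would indicate a substrate, which has different pharmacology and safety implications.
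2. Add a viability test and an unrelated sodium-dependent uptake assay at 0.3 to 10 µM. Activity near 0.3 µM would suggest a nonspecific effect.
3. If both steps are negative, request serotonin saturation kinetics and radioligand dissociation measurements. A reduced maximum uptake rate would argue against simple competition, and altered dissociation would support an allosteric site. Include uptake IC50s at serotonin far below and well above its Km (the concentration giving half-maximal uptake). An inward-preferring blocker can be severalfold more potent at high serotonin, even when Km looks unchanged.

Another repeat of the original panel is unnecessary, and the salt form cannot explain the gap. Binding remains a reasonable guide for your first series, but rank the new series by uptake at a fixed serotonin concentration, or you could discard good compounds. Sending two or three close analogs would show whether the behavior belongs to the whole scaffold.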